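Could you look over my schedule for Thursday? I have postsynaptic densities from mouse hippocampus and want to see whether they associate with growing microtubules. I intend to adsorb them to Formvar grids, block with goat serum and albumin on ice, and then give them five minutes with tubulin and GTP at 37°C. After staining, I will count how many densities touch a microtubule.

Add one step before the tubulin: block again for 15 minutes at 37°C in 10% goat serum with 1:100 protease inhibitors, then rinse briefly. Ice-blocked Formvar can remain sticky when warmed, so microtubules held by the film touch densities accidentally and raise your count. Warm buffer alone would not cover any newly exposed sites.

The size of this effect is unknown, so first compare empty grids that are unblocked, ice-blocked, and blocked at both temperatures. The first should show microtubules and the last almost none. Extend the warm block if many persist.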